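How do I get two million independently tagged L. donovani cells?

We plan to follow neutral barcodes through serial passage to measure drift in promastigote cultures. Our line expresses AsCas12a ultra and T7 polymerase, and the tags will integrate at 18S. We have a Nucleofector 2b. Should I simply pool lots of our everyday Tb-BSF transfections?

Begin with Lonza's Basic Parasite kit protocol instead. In L. mexicana it beats Tb-BSF about 20-fold, reaching roughly 1%, though those figures aren't established for L. donovani.

Suspend 10⁸ cells in 100 µL of kit reagent. Add 10 µg each of linear donor and T7-driven crRNA-4 template, together in 20 µL of water, and pulse once in a kit cuvette on X-001. Immediately plate limiting dilutions for selection. Your efficiency is −ln(fraction of empty wells) ÷ input cells per well. Then run 2,000,000 ÷ (10⁸ × efficiency) cuvettes, rounded up.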